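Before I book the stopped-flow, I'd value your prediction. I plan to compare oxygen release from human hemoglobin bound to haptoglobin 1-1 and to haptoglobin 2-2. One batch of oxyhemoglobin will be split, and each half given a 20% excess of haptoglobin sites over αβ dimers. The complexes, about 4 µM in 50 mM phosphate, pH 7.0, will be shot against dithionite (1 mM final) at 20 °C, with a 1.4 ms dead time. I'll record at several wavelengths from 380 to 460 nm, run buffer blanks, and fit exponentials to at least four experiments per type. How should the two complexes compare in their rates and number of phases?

Let's start with what we have in the syringe. Haptoglobin binds αβ dimers extremely tightly, so at 4 µM with 20% spare sites we have essentially no free hemoglobin. Both types cover the dimer surface needed to form a tetramer, leaving high-affinity, noncooperative, R-like dimers. Type 2-2 links more of these together, but each heme has much the same surroundings.

Could emptying one heme change its partner's release rate mid-shot? To create a convincing extra phase, we would need roughly a twofold effect. The large acceleration in ordinary hemoglobin comes from the tetramer switching to the T state, which haptoglobin prevents. Coupling within a dimer is weak, so we can treat the chains as independent.

Now let's check the scavenger. Air-saturated protein gives us roughly 140 µM oxygen after mixing, so 1 mM fresh dithionite won't run out. Clearing that oxygen can take a few tens of milliseconds, however, and rebinding keeps the hemes loaded meanwhile. We may therefore see a short lag, equal for both complexes, which we can exclude from the fit or shorten by partly degassing the protein. Release itself should have half-times of roughly 20 to 70 ms, so the 1.4 ms dead time costs us a few percent at most.

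We should expect the two complexes to be essentially indistinguishable, each with two phases: roughly 10 to 15 per second and 20 to 35 per second, most likely from the α and β chains respectively. Their amplitudes should be comparable, with some variation by wavelength. Rates only about twofold apart can resemble a single exponential near 20 per second, so we should fit the wavelengths globally and inspect the residuals. The two phases reflect intrinsic chain differences, with haptoglobin type making little difference to either.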